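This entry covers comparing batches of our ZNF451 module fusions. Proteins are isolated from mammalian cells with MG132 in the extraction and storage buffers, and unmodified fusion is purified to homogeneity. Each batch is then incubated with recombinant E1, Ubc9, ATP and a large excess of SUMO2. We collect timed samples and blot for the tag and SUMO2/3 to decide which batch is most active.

Blaming a weak batch on MG132 would be a mistake. In cells, the drug can lower this module's output, probably by depleting free SUMO2/3, and is best omitted. These reactions contain excess SUMO2 and no proteasomes.

1. Keep the usual buffers, because SUMO supply is secure.
2. Rank batches by SUMO2/3 signal over tag signal at matched times, which corrects for loading.
3. Mutate both SUMO-interacting motifs in negative controls, because single mutants may work in later cell assays.
4. Check MG132 against vehicle when moving into cells, because laboratories report differing effects.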